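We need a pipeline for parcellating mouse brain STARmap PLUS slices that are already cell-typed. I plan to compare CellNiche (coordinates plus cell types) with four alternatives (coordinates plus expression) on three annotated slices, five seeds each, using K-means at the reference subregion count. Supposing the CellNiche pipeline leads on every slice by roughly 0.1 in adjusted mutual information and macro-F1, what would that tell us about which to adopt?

Let's follow one neuron through this. It is fixed in place, its RNAs are probed and amplified, and the products are anchored in a hydrogel and imaged. From fixation onwards it cannot respond to any wait or transfer. It may lose some signal or acquire a neighbour's transcripts during segmentation, but all five pipelines inherit that same record, so its handling is unlikely to create a consistent winner.

Now its path forks. In four pipelines it arrives as a noisy expression profile, while in CellNiche it arrives with a cell type, which condenses that profile using prior knowledge. Could that head start account for a lead of 0.1? It could account for all of it, which would matter if we were claiming that CellNiche has the better algorithm. But we are choosing a pipeline for slices that are already typed, so our neuron will bring the same advantage in routine use.

Could its label give away the answer? That would require types assigned from the very region annotations we are scoring against, and nothing here suggests that. A neuron whose expression identifies it as belonging to a cortical layer is supplying legitimate information.

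Finally, K-means puts it into a group, with the reference telling us how many groups to make. Every pipeline gets that help. Absolute scores may fall when we must choose the count ourselves, but we have no particular reason to expect the ranking to reverse.

So we should adopt the CellNiche pipeline. A lead of roughly 0.1 on both measures on every slice, assuming it clears the spread among seeds, is good practical evidence that it best recovers the reference parcellation among the options tested. We should keep the same cell-typing procedure for comparable new slices and credit the gain to cell types and CellNiche together.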